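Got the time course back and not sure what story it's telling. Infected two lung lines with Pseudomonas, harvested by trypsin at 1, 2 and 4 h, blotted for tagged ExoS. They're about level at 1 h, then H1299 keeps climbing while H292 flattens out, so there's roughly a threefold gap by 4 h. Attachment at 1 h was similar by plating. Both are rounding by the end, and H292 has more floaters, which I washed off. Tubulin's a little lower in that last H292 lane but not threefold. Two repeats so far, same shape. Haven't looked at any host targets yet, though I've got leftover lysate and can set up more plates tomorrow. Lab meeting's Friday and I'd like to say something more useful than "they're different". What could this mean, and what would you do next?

H1299 may be internalizing more bacteria, or delivery may slow in H292. Although Pseudomonas is mainly extracellular, uptake can differ severalfold between lines, and trypsin spares ExoS contained in or secreted by internal bacteria. Plating pools internal and external bacteria, so your matching counts don't exclude this.

I'd also rule out the floaters. The most heavily injected cells tend to detach first, so you may have washed away much of the H292 signal. Near-normal tubulin argues against massive loss only if you loaded equal fractions of each well, and it cannot correct for selective loss.

If delivery does slow, ExoS can limit its own injection through its enzymatic activities, and that feedback may be stronger in H292. Alternatively, damaged H292 cells may leak effector, bacterial numbers may diverge after 1 h, or ExoS may turn over faster.

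Today, blot the leftover lysates for Ras or RalA, looking for the small upward shift caused by ADP-ribosylation. Use a 12 to 15% gel and uninfected lysate from each line. Earlier or greater modification in H292 would fit earlier feedback, or extra H1299 ExoS not reaching its targets, although a complete shift in both says little because the substrate saturates. Include a dilution series of the 4 h H1299 sample to check that threefold is accurate.

Tomorrow, repeat at 1, 2, 3 and 4 h, pelleting floaters from the medium and washes, trypsinizing them likewise and running them separately as equal fractions of each well. Add LDH release, late bacterial counts and a translocation-deficient strain, and probe for a bacterial marker such as RpoA to catch bacteria in the lysate. If adding the floaters closes the gap, it was harvesting. If LDH is high, lower the MOI and finish earlier.

Infect matched chamber slides too, fixing before rounding and at 4 h. Stain external bacteria before permeabilizing, then all bacteria in a second color, and count both populations in about 150 cells per condition. If the ExoS ratio between lines follows the internal ratio, suspect uptake, though injection could differ as well.

If the gap survives and uptake is similar or negligible, compare wild-type ExoS with a version lacking both GAP and ADP-ribosyltransferase activity, ideally without ExoT. Continued accumulation in H292 would support feedback, provided cell loss is accounted for and you recount uptake, which these effectors alter. A persistent plateau would send me to an antibiotic chase to compare turnover.

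On Friday, I'd say: "In two experiments, early cell-associated ExoS levels match, but accumulation plateaus in H292. I'm testing whether H1299 internalizes more bacteria, we lose the most injected cells, or H292 shuts down delivery sooner."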